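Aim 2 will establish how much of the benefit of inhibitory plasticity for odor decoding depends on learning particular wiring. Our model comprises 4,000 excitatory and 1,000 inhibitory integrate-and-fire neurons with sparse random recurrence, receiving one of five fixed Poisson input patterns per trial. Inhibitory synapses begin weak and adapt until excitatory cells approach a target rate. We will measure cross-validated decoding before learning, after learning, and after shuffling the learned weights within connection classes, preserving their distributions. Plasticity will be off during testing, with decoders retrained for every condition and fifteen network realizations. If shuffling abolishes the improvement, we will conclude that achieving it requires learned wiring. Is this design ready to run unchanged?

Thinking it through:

The claim is that the improvement cannot be had without learned wiring. Does a failed shuffle show that? It shows that one rearrangement of the learned weights performs badly. I need to ask whether it could do so for another reason.

Is the decoder the problem? Probably not, since you retrain and cross-validate it. Freezing plasticity prevents relearning during testing. Fifteen realizations should guard against a lucky network.

What does learning actually change? Inhibition starts weak, so its overall strength should rise. That alone may improve decoding by pulling the network out of excessive, correlated firing. Learning also matches each cell's total inhibition to its excitatory drive. In a sparse random network those drives differ, so the learned weights may become widely spread.

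Does shuffling keep the general benefit and remove only the specific part? Not necessarily. It preserves the mean weight, but it also hands that wide spread to the wrong cells. Some may fall silent while others fire excessively, and recurrence can amplify the mismatch. The shuffle can therefore add damage of its own, enough to cancel the gain from stronger inhibition. A network with equally strong but uniform inhibitory weights might decode as well as the learned one.

Would any planned condition expose that? No. The starting network has weak inhibition, and the shuffled one has mismatched inhibition. Neither tests well-scaled inhibition without learned structure. I'm confident this gap is real, though only the simulation can tell how much it matters.

I wouldn't run it unchanged. Add one condition on the same connections, with uniform weights in each plastic inhibitory class, scaled to match the learned network's mean excitatory rate. Test decoding in the same way. If it recovers the improvement, learned wiring is not required, whatever the shuffle does. If it falls short, use the remaining gap as your estimate of what learning individual weights contributes.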